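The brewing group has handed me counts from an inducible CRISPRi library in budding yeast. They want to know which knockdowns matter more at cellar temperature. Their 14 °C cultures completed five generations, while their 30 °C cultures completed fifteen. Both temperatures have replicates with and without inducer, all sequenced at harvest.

A guide's log2 fold change need not triple when a pool grows for three times as many generations. Escapers and count floors can flatten depletion, while slow knockdown delays it. Per-generation scores could therefore show a temperature effect that really comes from duration.

Unless warm versus cold fold changes follow a line of slope three, I need to correct the counts. For well-covered guides, I'll call mean uninduced counts per million at each temperature b, induced counts per million x, and culture generations m. Strain doublings are n = m + log2((x + 0.5)/b). Every induced sample goes into one matrix, N, and normalizeBetweenArrays(N, method="cyclicloess") returns n*. New induced counts are b × 2^(n* − m), scaled to their original totals and rounded.

These join the raw uninduced counts in DESeq2 under ~ temperature * exposure. A corrected slope near one calls for coding exposure as on/off, and a slope near three calls for induced generations.

The brewers should know that this lightly tested approach could erase a library-wide cold effect. We'll measure key strains separately at both temperatures.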